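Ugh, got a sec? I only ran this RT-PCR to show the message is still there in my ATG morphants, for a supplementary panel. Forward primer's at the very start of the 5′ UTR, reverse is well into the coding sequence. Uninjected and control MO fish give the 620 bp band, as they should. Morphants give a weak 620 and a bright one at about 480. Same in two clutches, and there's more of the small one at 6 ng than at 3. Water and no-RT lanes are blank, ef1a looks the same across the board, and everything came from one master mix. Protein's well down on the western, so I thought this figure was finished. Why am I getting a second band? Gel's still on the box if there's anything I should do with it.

Your morpholino is most likely altering splicing as well. It can bind pre-mRNA, and if the ATG lies near a splice site or enhancer, it can cause exon skipping or use of a cryptic site. That fits a dose-dependent loss of about 140 bases.

Take a picture, then cut out the 480 and both control and morphant 620 bands now, with clean blades and minimal UV. Purify them or freeze the slices, and sequence with both primers, cloning if the trace is mixed.

Meanwhile, map the oligo onto the genomic sequence. An ATG in an internal exon of about 140 bases points to skipping, while one near the end of exon 1 suggests a cryptic donor upstream. If the band turns out to be an unrelated transcript induced by the morpholino, which is less likely, repeat with new primers.

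Your western still stands, but check whether the short RNA retains the start codon. If not, a downstream in-frame ATG could make a truncated protein that your antibody might miss. Assuming the sequence confirms missplicing, show both bands and say that it probably contributes to the knockdown, since you can't call the message intact. For total transcript levels, run qPCR across a downstream junction on the same cDNA.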